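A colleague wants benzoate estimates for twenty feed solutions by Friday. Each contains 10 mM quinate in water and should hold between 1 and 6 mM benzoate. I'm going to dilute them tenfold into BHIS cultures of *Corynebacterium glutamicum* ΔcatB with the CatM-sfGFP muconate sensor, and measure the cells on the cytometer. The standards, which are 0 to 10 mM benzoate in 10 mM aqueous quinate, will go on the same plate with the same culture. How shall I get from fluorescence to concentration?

I know where this assay can go wrong. Quinate makes these cells respond more strongly to benzoate in BHIS, even at 0.1 mM, although it should give only background by itself. Anyone reading quinate-containing samples against plain benzoate standards would overestimate the benzoate.

My standards, however, are made up in 10 mM quinate, just like the unknowns. After dilution, every well will hold 1 mM quinate, with the same cells and medium. The enhancement is therefore already part of the curve, however it comes about. Ordinary interpolation is right, and I have no reason to add an interaction test or change strains.

So the run goes as usual.

1. I'll start an overnight culture in BHIS, dilute it 100-fold the next day, and let it reach an OD600 of about 0.6 at 30°C.
2. I'll put 20 μL of each standard or unknown into replicate deep wells and add 180 μL of culture. The standards will then span 0 to 1 mM benzoate, bracketing the 0.1 to 0.6 mM expected from the unknowns.
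3. The plate will shake at 1000 rpm and 30°C for about 16 hours.
4. I'll dilute each well about 30-fold in PBS and collect per-cell fluorescence at 488/530 nm, keeping the settings fixed throughout.
5. I'll subtract the reading of the zero-benzoate standard from every value, plot the standards against their final benzoate concentrations, and fit the rising part of the curve.
6. I'll read each unknown off that fit and multiply by ten to recover the concentration in the original solution.

The request is for benzoate in the feeds, which is just what these standards measure. I'll average the replicates and send my colleague the twenty concentrations with their scatter, with no correction factor applied.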